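It is easy to conclude that the human ion channel TRPM2, once shut down by calcium, is shut for good, since a routine calcium-free wash fails to revive it. But a stronger calcium-binding agent brings partial recovery. Traces left in the ordinary wash probably keep the channel trapped.

Biochemists can be similarly misled when they identify a protein's small-molecule partner by the extra heat resistance it confers. The right molecule sometimes does nothing until the protein has been thoroughly dialysed, probably because the cells that made it had already filled the site. In each case, the supposed starting point seems to contain the very thing under study.

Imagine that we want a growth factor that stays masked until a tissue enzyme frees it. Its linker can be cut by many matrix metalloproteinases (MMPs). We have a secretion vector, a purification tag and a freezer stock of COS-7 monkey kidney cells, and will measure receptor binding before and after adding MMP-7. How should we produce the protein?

Our starting point, too, will have a history. The producer cells could expose it to MMPs, just as the wash exposes the channel to calcium and the host loads the binding protein. Activation would then be underestimated and the mask blamed. Unlike a bound molecule, however, a cut cannot be washed away, so it must be prevented.

Whether COS-7 does this needs testing. The warning comes from human HEK-293T cells, which express MMP-2, -11, -15, -16 and -17 and can switch on such proteins almost completely, though not every laboratory finds this. The broad inhibitor marimastat leaves some activity; deleting all five genes can remove it.

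Make a small batch with a tagged mask, and look on a western blot for shortened, tagless protein before digestion. If it appears, survey all the COS-7 MMP genes by RT-qPCR to choose knockout targets, or use five-gene knockout HEK-293T. Then repeat the blot before scaling up.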